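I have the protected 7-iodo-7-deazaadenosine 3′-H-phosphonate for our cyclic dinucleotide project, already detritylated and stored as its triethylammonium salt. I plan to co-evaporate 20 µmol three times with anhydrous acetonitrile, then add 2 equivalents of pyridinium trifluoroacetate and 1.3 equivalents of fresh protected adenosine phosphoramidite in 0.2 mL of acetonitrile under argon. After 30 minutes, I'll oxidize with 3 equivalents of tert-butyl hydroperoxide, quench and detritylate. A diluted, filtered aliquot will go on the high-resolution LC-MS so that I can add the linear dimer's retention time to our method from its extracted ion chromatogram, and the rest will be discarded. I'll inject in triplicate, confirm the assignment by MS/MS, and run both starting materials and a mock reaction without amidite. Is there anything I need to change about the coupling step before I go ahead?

All you need from this reaction is enough correctly identified dimer to give a retention time. Even 1% conversion on 20 µmol is 200 nmol, far more than the LC-MS needs, so the problems that matter are complete failure or picking the wrong peak.

Water is the usual cause of failure. You have 26 µmol of amidite, which about half a milligram of water could consume, but three co-evaporations, anhydrous solvent and argon should keep you well below that. The triethylammonium salt deserves a thought too, because it may dissolve incompletely in acetonitrile and may temper the acidity of the activator. With two equivalents of pyridinium trifluoroacetate and a concentrated mixture, though, I would expect at worst slower or incomplete coupling. Exchanging the salt or adding more amidite might be worthwhile if you were carrying material into cyclization, but you are discarding it. The starting counterion should not affect retention once the sample is diluted into the mobile phase.

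Nor do I expect the later steps to remove your product. The peroxide oxidizes the new phosphite triester much faster than the H-phosphonate monoester, and the aryl iodide should tolerate these conditions.

As for the wrong peak, leftover starting material, hydrolysed amidite and overoxidized dimer all have different masses. Reaction at the H-phosphonate oxygen could give an isomeric mixed anhydride, but that should hydrolyse readily during the quench and detritylation. Accurate mass, MS/MS, both starting materials and the mock reaction give you good grounds for the assignment. You may see two close peaks with matching spectra, because the new phosphate triester is stereogenic, and both would belong to your dimer.

I am confident that this will give you enough material for the measurement. Go ahead with the coupling as planned.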